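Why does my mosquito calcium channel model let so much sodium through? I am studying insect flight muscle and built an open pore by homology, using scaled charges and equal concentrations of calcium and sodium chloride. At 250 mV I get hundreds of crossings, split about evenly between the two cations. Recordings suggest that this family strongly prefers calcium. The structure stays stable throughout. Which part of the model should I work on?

Most people would start by rebuilding the filter, but your voltage alone could explain this. Simulated calcium channels can be strongly selective near 100 mV and barely selective at 200 mV, where calcium no longer keeps sodium out. Hundreds of crossings only make that ratio precise for 250 mV.

Set the effective voltage (scaling factor × field × box height) to about 100 mV or less, run longer replicates, and compare with recordings at matched voltage. The threshold for your channel is unknown, so see whether selectivity returns before editing the model.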